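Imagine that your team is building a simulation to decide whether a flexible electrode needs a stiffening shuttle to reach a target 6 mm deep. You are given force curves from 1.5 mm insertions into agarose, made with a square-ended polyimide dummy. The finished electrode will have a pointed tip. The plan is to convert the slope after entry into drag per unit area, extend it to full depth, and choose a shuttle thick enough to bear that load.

Look at the crack before you put that slope into any model. Film the dummy and a pointed prototype entering gel with DiI, at 2 mg/mL in ethanol, which marks fractures within seconds. A square end tends to create branching cones and squash the gel in front of it. A fine, thin point usually makes a straight slit, and over this short distance its force hardly grows. The slopes can differ by tens of times or more. Call all of that drag, and you may specify a bulky shuttle to overcome a load your electrode never meets.

Now, don't set friction to zero either. Even a sharp probe's force can grow severalfold over 6 mm. Drive the pointed prototype to full depth, measure the pull as it comes out, and repeat with lubricant, filming again in case the crack changes. Base your provisional design on those full-depth loads, with generous margin.

Different labs get different answers here, so check your own setup. And remember that these crack modes have not been directly confirmed in living brain.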